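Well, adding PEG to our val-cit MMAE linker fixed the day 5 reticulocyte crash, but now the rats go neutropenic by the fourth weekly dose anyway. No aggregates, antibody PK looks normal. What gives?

Most likely, PEG fixed one route to the marrow and left another open. Masking hydrophobicity reduces rapid nonspecific uptake, which probably drove the early reticulocyte crash. But val-cit can still be cleaved by elastase and related proteases from developing neutrophils, releasing permeable MMAE right beside their precursors. With weekly dosing, that injury can outpace recovery. This fits your pattern, although counts alone don't prove it.

The next possibility is ordinary cumulative exposure. PEG may keep highly loaded conjugate circulating longer, so troughs build even though total antibody PK looks normal. Third is payload loss in circulation, through linker cleavage or, if you use a conventional maleimide, transfer to albumin. An antibody assay would miss that too.

The quickest check is conjugated and free MMAE in banked plasma after doses one and four. Rising conjugated troughs argue for a lower dose or longer interval. Rapid loss of payload per antibody argues for stabilizing the linker or attachment, for example with a self-hydrolyzing maleimide if deconjugation is responsible. If neither stands out, incubate the conjugate with neutrophil elastase or activated rat neutrophil supernatant at 37°C, with and without a serine protease inhibitor, and sample over 24 hours. Have LC-MS look for MMAE bearing a linker remnant too, because elastase cuts at a different site from cathepsin B and a free MMAE assay could miss the product.

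For the next rat study, I'd keep the PEG and compare val-cit with a glucuronide linker at matched loading and payload dose, plus vehicle, using five or six rats per group. Run all four doses, since your first-week screen misses this. Take counts before and about five days after each dose, and collect sternums. Depleted granulocyte precursors would confirm a production problem, while active myeloid marrow would suggest rebound or peripheral consumption.

If the glucuronide spares neutrophils and retains efficacy, switch. If you're committed to val-cit, try dosing every two or three weeks.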